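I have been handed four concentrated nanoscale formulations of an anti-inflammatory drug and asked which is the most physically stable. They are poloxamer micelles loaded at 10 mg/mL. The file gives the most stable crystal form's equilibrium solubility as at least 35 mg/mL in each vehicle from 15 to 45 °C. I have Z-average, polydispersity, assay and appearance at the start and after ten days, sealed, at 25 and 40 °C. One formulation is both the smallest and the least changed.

My first question is whether anything could be growing that light scattering would miss. With concentrated milled crystals of an appreciably soluble drug, it could. Tiny crystals hold the surrounding liquid above bulk saturation and feed needles, while the mean diameter looks untroubled. In that case I would want microscopy before ranking, and I would be especially wary of the finest batch after warm storage.

But these contain 10 mg/mL in vehicles that dissolve at least 35 mg/mL across both storage temperatures. They are well below saturation, even for the most stable crystal form. A drug crystal placed in one would dissolve, so there is no driving force for needles. The diameter I am reading belongs to micelles, and being small is no warning sign.

I will do the ordinary comparison of size drift, polydispersity, clarity and drug content, judged against replicate variation. If the apparent leader holds up, I will recommend it and confirm it on a new preparation. I will limit my conclusion to the period and temperatures tested.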